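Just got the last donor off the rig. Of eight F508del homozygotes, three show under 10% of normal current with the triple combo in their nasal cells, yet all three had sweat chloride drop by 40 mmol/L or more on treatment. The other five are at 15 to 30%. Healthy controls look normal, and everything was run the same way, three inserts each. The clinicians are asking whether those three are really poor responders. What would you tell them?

I'd tell them that these results don't make those three poor responders, and shouldn't prompt a treatment change. A sweat chloride fall of 40 mmol/L or more is about what's expected in F508del homozygotes on triple therapy, and is good evidence that the drugs are restoring CFTR function. Nasal currents track benefit across groups much better than they rank individuals with the same genotype. Lung function, symptoms, weight and exacerbations should decide clinical response.

My first suspicion would be those donors' cultures, since differentiation and CFTR expression vary even under an identical protocol. Three inserts from one brushing are technical replicates, so they would share that problem. Compare passage number, ciliation, resistance, and amiloride and ATP responses with the other five. If those are also off, fresh, earlier-passage cultures are the fix.

Next, check the readout. If ivacaftor was in the pretreatment, CFTR may already be active at baseline, so the forskolin step underestimates rescue. Reanalyse using CFTRinh-172-sensitive current against each donor's vehicle control. Prolonged ivacaftor can also reduce corrected F508del stability, which you can avoid by adding it only in the chamber. Your other five are on the modest side too, so the whole assay may read low against your healthy reference. Look at the scatter before treating under 10% as different from 15%.

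Check the bath recipe too. If it lacks phosphate or apical sodium, corrected F508del can read low while healthy controls look normal, probably because sodium-coupled phosphate uptake helps the mutant open. That could lower all eight, though it's unconfirmed in nasal cells. If either was missing, compare matched inserts in your buffer and one containing sodium and phosphate (1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄) on both sides, holding potassium, chloride and pH constant.

A real donor difference is possible, but comes last. If the existing traces don't settle it, rebrush the three when they're well, alongside one or two of the higher donors and a healthy control. Treat for 48 hours with 3 µM each of elexacaftor and tezacaftor, then add 1 µM ivacaftor acutely. If they stay low in well-differentiated cultures, measure CFTR mRNA and band C, and consider full CFTR sequencing.

For the report, I'd write: "Rescue was low in a single nasal culture preparation, despite a substantial sweat chloride response. This result does not establish poor clinical response."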